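Flow cytometry gates are meant to sort cells by lineage, for example by excluding anything bearing the T cell marker CD3 from a natural killer count. After co-culture, however, killer cells carry CD3 acquired from activated T cells, and are wrongly discarded.

Nanovials are small open particles meant to capture one cell's secreted antibody. While they are being loaded together, stray antibody binds other cells' vials, and silent cells appear to secrete. Both methods trust a molecule to remain with its producer.

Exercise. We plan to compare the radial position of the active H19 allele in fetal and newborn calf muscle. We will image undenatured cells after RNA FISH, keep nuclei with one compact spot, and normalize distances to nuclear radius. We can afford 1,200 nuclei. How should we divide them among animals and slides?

Solution. Every replicate will infer a producer's location from its product. If the product relocates, replication just makes the wrong answer more precise. Here the allele is the T cell or secretor, and the RNA is the wandering CD3 or antibody. An age difference in where RNA collects could then be reported as gene repositioning. Most single H19 spots in fetal pig muscle lie away from both loci, probably through migration, although calves may differ.

These measurements describe only RNA until spot and gene are shown to coincide, so begin with RNA–DNA FISH at both ages. Deposit tyramide at the RNA, denature, add a locus probe, and tabulate 3D distances to the nearest allele. If spots consistently fall within about 1 µm, spread the nuclei over as many animals as practical and measure from the tagged DNA signal. If many do not, validate another allele tag before spending the budget.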